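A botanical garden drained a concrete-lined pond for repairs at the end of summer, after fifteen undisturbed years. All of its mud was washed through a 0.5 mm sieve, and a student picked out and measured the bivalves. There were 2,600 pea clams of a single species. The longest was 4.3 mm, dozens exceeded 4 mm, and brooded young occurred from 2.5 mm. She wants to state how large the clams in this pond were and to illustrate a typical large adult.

Start with how a clam reaches the measuring tray. If N(L) animals of length L are present and each is collected with probability p(L), the expected count is n(L) = N(L) × p(L).

An empty size class can thus mean that either N or p is close to zero. For randomly placed samples, p is roughly the fraction of the bed covered, times the fraction of that class within reach, times the fraction the sieve retains.

With small cores or surface sledges, coverage or reach can be very low. Scarce or deeply buried large clams may then go unseen among hundreds of small breeding ones, and deep, bulky samples are needed before the maximum can be trusted.

Here all the mud was sieved, so coverage is 1. Nothing burrows through concrete, so reach is 1. The mesh holds every adult, so retention is 1. It follows that n(L) = N(L) for large clams.

She can report a maximum of 4.3 mm for the pond at draining, note brooding from 2.5 mm, and draw one of the shells above 4 mm.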